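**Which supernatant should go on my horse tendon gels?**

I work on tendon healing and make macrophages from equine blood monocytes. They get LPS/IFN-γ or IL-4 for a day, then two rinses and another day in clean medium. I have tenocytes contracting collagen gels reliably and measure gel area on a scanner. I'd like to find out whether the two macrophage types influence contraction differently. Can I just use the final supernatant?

You could wrongly conclude that tenocytes respond to both types alike. Inflammatory macrophages can release most of their TNF-α and IL-1β within the first day, so your rinses may send the difference down the drain. Both supernatants might still differ from plain medium, making the assay look sound.

This pattern rests on limited work with a human cell line, so check the timing in horse cells. Keep both days' supernatants from three or more independent preparations. Using assays validated for horses, measure TNF-α, IL-1β, IL-18, IL-6, IL-8, IL-12, MCP-1, TGF-β and your added cytokines. If the differences last into day two, your plan may be fine.

If they vanish, spike fresh medium with recombinant factors at the average day-one levels, omitting your stimuli, since LPS/IFN-γ can shift contraction unaided. Run that blend beside plain medium, day-one supernatant, stimuli incubated for 24 hours without cells, and blend plus those stimuli, all at equal, preferably low, serum.

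The last group should behave like day-one supernatant. If so, compare your two blends to estimate those factors' effect. If not, suspect a missing ingredient or poor activity of your proteins on equine cells.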